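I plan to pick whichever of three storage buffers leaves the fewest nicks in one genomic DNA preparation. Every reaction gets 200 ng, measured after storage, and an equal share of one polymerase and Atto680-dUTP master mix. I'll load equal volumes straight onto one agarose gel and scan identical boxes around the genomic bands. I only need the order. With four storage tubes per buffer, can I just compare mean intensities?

Unequal DNA input is the usual objection, but you are matching it after storage.

A subtler issue is that you identify signal by position, where different substances can coincide. A shortened yeast-secreted protein, for instance, can pass as full length because sugars slow it on a gel. Likewise, some Atto680-dUTP batches contain fluorescent impurities that run with genomic DNA, inflating incorporation and shrinking ratios unless a P30 spin column removes them.

To bias a ranking, though, that background would have to differ between groups. Your shared mix and equal loading add the same amount throughout, leaving the order intact. So load as planned, treat each storage tube as one replicate, compare the means by ordinary analysis of variance, and choose the lowest if it stands clear of the scatter.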